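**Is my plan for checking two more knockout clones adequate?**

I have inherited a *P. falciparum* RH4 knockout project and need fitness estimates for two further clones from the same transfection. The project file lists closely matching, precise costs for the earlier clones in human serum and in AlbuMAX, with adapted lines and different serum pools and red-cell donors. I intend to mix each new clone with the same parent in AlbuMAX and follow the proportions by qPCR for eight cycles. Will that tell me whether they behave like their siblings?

Yes, go ahead in AlbuMAX.

A single medium is risky when nobody knows how an invasion-ligand knockout responds to the supplement, because a cost can be faint in AlbuMAX and large in human serum. Your project file already answers that for this deletion in this background. The estimates agree, they are precise, and the agreement holds across serum pools and donors. Checking sibling clones is just the sort of follow-up for which routine medium serves.

Here is how I would run it.

1. Make RPMI 1640 with HEPES, glutamine, hypoxanthine and 0.5% AlbuMAX II, using one supplement lot throughout.
2. Thaw the parent, the new clones and one earlier clone as a reference. Let each recover and grow steadily in that medium for at least two cycles.
3. Check your qPCR against known mixtures of knockout and parental DNA, and establish the range over which it is quantitative.
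4. Synchronize the cultures and combine each clone 1:1 with the parent at ring stage. Set up replicate 5 mL wells at 5% hematocrit and 1% parasitemia, all with the same red cells.
5. Change the medium daily and cut back regularly to 1% parasitemia. Freeze a pellet at mixing and after each of the eight cycles.
6. For every well, regress ln[p/(1−p)] on the number of 48-hour cycles, where p is the knockout's share. Leave out readings beyond your calibrated range. The cost per cycle is the negative of that slope.
7. Compare each new clone with the reference, giving a confidence interval for the difference in cost.

If one clone stands apart, recheck its genotype and repeat its competition, since individual clones can pick up unrelated changes. In the write-up, name the medium and describe the values as costs in culture, because they do not establish how the parasites would fare in a patient.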